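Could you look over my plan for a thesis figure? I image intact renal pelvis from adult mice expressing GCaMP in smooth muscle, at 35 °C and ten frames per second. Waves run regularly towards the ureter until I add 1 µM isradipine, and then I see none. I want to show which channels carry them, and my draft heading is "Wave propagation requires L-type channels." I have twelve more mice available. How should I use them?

That heading could credit L-type channels with an effect partly caused by T-type block, which isradipine also produces in the low micromolar range. Nicardipine at your dose can leave frequency and propagation intact, possibly because Cav1.3 is relatively resistant. Repeating either drug alone would preserve the ambiguity.

1. Split your mice equally among isradipine, nicardipine, TTA-A2 and time-matched vehicle. Use this pilot's variance to size the follow-up.
2. Give 1 nM, 10 nM, 100 nM, 1 µM and 10 µM, waiting ten minutes before each five-minute movie.
3. Score proximal and distal frequency and amplitude, and read travel distances from space-time maps. Track the wall too, as contractions can outlast visible fluorescence.

Your heading gains support if both dihydropyridines work at submicromolar doses. If isradipine alone works, write "Waves are isradipine-sensitive" and offer Cav1.3 block, T-type block or both as untested explanations. Suppression by TTA-A2, a selective T-type blocker, supports a T-type role but cannot tell you what isradipine hit. Naming a subtype will take genetic evidence.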